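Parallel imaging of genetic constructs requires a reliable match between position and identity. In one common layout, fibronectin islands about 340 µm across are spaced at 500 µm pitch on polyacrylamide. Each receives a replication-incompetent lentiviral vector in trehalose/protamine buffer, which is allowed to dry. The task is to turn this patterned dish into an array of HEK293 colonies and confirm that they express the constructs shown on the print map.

Less than 200 µm separates neighbouring islands, so anything dislodged has little distance to travel. Free-diffusion estimates suggest washing away loose vector, but the vector appears to remain mostly on the surface and transduce cells that land on it. Washing, whether before seeding or after attachment, can itself increase cross-contamination, perhaps by moving vector or weakly attached cells.

1. Print constructs in duplicate, include vector-free islands, and give neighbours distinguishable colours or localisations.
2. Keep the dishes on ice and seed that day. Freezing substantially reduces transduction.
3. Do not rinse. Gently add cells in complete medium at about 40% confluence.
4. Allow 30 minutes at room temperature without moving the dish.
5. Transfer it smoothly to 37 °C and 5% CO₂ in the original medium. Leave unattached cells in place, as the gel prevents growth between islands.
6. Image after two to three days, when medium exchange and perfusion are tolerated. By day four, the cells form mounds that detach readily.
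7. Calculate contamination as fluorescent cells divided by total cells on vector-free islands. For sensors, confirm that cells within an island respond together, and down-weight pixels with discordant time courses before averaging, because occasional cells still relocate.

Steps 3 to 5 matter most for keeping constructs apart. If contamination is high, investigate liquid handling and overgrowth first.

The case against rinsing is qualitative and limited to HEK293 cells on this surface, and its explanation is untested. When changing cells, buffer or substrate, compare rinsed and unrinsed dishes from a single print run, and rinse only if that performs better.

Largely non-motile cells, such as cardiomyocytes, need no confinement. Coat the entire gel with fibronectin, print only vector, and allow an hour for attachment at room temperature. Then top up the medium and first exchange it at 48 hours.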